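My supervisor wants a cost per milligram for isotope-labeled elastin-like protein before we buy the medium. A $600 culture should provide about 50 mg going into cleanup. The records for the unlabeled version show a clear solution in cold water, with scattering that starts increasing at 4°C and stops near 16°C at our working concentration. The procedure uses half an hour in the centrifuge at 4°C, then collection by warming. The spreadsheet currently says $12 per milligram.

That price assumes full recovery, but we spin just where aggregation begins. Most product should stay in the supernatant, with less remaining the longer we spin. Using cost / (input × recovery), I get about $18 per milligram at two-thirds recovery after half an hour, or $15 at four-fifths after 2 minutes, before subsequent losses. I'll plan on 2 minutes and verify recovery and cleanliness on gels of unlabeled fractions, since these estimates are borrowed from one protein. Urea can wait, because 4 M could stop warming from bringing the product down.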